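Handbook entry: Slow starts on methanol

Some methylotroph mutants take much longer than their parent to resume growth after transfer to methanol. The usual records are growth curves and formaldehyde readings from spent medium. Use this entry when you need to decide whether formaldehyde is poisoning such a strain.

1. Inoculate mutant and parent near OD600 0.2, because lagging cultures yield little biomass.
2. Pellet 5 mL every two to three hours. Medium alone misleads, since internally normal cells can release severalfold more formaldehyde.
3. Drain completely to limit carryover, then bead-beat in a recorded buffer volume to free the contents.
4. Assay cleared lysate with Purpald. Multiply its concentration by buffer volume over total cell volume to undo the dilution.
5. Count colonies alongside, because internal excess with falling viability supports poisoning, whereas parental values for both point toward leakage.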